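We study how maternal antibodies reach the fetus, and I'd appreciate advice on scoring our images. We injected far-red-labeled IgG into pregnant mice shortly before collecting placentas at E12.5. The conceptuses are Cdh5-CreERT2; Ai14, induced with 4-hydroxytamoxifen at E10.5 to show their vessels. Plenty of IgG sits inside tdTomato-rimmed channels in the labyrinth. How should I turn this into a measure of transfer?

Classify each channel as maternal or fetal without using tdTomato. Your induction labels sinusoidal trophoblast giant cells and syncytiotrophoblast I, as well as fetal endothelium and some 70% of hematopoietic progenitors. Maternal spaces therefore have red rims too, and the IgG inside them has crossed nothing.

1. Stain for MCT1, which marks labeled layer I, and MCT4, which marks unlabeled layer II. Separate them by confocal microscopy. With MCT4 alone, you would wrongly conclude that trophoblast lacks the reporter.
2. Call a lumen maternal if it lies on the MCT1 side of this pair, often beside a giant cell's large nucleus.
3. Call it fetal if it lies on the MCT4 side and has an Endomucin-positive lining in the adjacent section.
4. Outline lumens with the IgG channel hidden. Subtract background, then divide mean fetal intensity by mean maternal intensity for each placenta.

Evidence on this trophoblast labeling is slight, and its completeness is unknown. Score how many of your red rims enclose maternal blood to see how much it matters.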